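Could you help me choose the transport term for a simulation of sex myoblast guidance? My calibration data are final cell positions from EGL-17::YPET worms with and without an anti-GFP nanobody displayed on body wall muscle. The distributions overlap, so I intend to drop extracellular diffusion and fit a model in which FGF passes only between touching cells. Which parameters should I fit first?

Your data include no evidence that muscle captured ligand. This nanobody trap can miss EGL-17::YPET despite its compatible tag, so normal positions cannot justify dropping diffusion. Before fitting, express the receptor isoform EGL-15(5A) in body wall muscle. Confirm that ligand accumulates there only with this sink, then measure depletion in correctly positioned myoblasts against stage-matched controls, so that distance does not confound uptake. Expect about half the cells to be misplaced. Model the sink as a partial reduction in supply, because successful cells may still receive enough ligand.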